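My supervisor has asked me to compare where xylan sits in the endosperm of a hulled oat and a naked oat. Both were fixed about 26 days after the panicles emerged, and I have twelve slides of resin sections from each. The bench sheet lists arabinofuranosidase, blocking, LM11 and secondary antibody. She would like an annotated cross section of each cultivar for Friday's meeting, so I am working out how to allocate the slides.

With enzyme alone, both cultivars could show the same false gap under the aleurone. Xylan in those three or four layers appears after alkali, probably because acetyl groups come off. I'll therefore swell everything in 2 M urea for 30 minutes, wash, and split neighboring sections among NaOH, enzyme and buffer. Spare slides go to finding the mildest fully effective NaOH treatment, starting from 0.1 M for 30–60 minutes at room temperature. After washing to neutrality, labeling and imaging identically, I'll annotate the NaOH sections, and only then interpret any blank area.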